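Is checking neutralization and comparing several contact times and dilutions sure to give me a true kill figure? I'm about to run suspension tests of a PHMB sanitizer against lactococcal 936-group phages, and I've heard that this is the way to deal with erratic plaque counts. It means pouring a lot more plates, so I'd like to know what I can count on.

No. It is a workable way to spot unreliable counts, whatever causes them, but stable clumps of infectious phages could give perfectly consistent counts while making the kill look larger than it is.

The plates are still worth pouring. You should expect titers to wander up and down in this test, and a lone plate gives you no way to see that.

Spike pre-neutralized sanitizer and water with the same quantity of phage. A clear shortfall of plaques in the first calls for better neutralization and another run. For the test itself, take samples before addition and after 2, 10, 20 and 30 minutes. Plate an unbroken tenfold series beyond where you expect plaques to disappear, and keep each dilution's titer separate.

Use the scatter in your water control as the yardstick. When rebounds or disagreements exceed it, state only that survival was at least the highest well-supported titer at or after your contact time. When the counts stay consistent, calculate log₁₀(control titer ÷ treated titer) and describe it as a reduction in plaque-forming units.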